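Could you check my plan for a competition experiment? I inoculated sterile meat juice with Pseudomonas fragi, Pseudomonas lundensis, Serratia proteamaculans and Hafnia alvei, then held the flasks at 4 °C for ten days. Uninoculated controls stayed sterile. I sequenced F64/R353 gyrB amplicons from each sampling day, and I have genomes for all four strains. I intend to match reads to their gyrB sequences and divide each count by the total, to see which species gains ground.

Reads like these arise when degenerate primers bind a tolerable match in the community's DNA and copy the stretch between the sites. In Firmicutes such as Carnobacterium and Leuconostoc, F64/R353 also copies the paralogue parE, often as the main product, and the two genes must then be summed to avoid severe undercounting.

Your four strains are all Proteobacteria, which yield only gyrB with this pair, and the juice was sterile. There are no parE reads to recover, so your plan is right.

Trim the gyrB gene from each genome to the amplicon and assign your denoised reads to these references, checking that the two Pseudomonas sequences are distinguishable. For each flask and day, calculate abundance as the species' gyrB reads divided by all gyrB reads. Plot those proportions over time for the replicate flasks.

Include a known mixture of the four strains to reveal ordinary extraction and amplification bias, and treat the proportions as semiquantitative. Measure total load too if you want to distinguish actual growth from a rising share.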